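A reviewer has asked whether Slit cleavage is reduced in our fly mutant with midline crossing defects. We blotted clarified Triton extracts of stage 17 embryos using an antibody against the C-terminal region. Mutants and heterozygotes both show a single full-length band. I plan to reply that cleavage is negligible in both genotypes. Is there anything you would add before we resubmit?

I would drop that claim, because you haven't shown that your extraction recovers the fragment. Reports conflict without explanation: some preparations show it near 80 kDa untreated, while others need collagenase and show it near 40 kDa. Check both sizes in each genotype, and add an N-terminal blot for the 150 kDa product. If the C-terminal piece remains missing, run hot SDS pellet extracts and medium from dissociated embryos, then test matrix retention using collagenase-digested and mock-digested cells. Meanwhile, tell the reviewer that the absent band leaves the extent of cleavage undetermined.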